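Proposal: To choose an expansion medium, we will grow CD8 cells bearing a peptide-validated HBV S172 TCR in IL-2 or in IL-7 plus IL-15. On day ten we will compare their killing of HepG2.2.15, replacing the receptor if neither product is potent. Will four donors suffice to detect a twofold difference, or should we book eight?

Review: Any power calculation depends on an untested pairing of one receptor with one target. An antigen-positive cell may display too little of an epitope to activate sound T cells, and replication can't recover an absent signal.

S172 TCRs can miss HepG2.2.15 entirely, perhaps because envelope is low and avidity modest, though background may matter too. Few receptors have been examined, but if yours behaves likewise, both media would look ineffective and a useful TCR would be replaced.

Failure on this line alone shouldn't trigger replacement. Begin with one donor, testing HepG2.2.15, envelope-rich HepG2-SML and S-transfected HLA-A2-positive HeLa, with antigen-negative counterparts. Titrate TCR-positive cells from 1:1 to 1:50 and read hepatoma viability at 72 hours. Choose a target and ratio giving specific, partial killing, then estimate donor variation there to set your number.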